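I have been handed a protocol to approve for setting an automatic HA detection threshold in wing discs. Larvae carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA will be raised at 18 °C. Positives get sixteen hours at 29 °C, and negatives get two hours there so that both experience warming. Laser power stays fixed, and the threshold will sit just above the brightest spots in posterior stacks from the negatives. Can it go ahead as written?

The negative here is defined by being too early to have responded. That is safe only if the fastest cells are still silent, and knowing how long the bulk takes does not tell me that. Escape from a repressor probably varies in timing from cell to cell. A sample that looks empty overall can therefore hold a few true positives, and a rule based on its brightest spots will pick out exactly those.

Our threshold would be set above real Notch and would come out too high. In later experiments, the software would discard weak, newly made protein, and we would conclude that expression starts later than it does.

I cannot approve it yet. With this driver, a two-hour release from Gal80ts already produces detectable tagged Notch in single, well-separated posterior cells. It lies in perinuclear endoplasmic reticulum puncta, which our stacks would capture and we could easily dismiss as specks.

I will take background from the anterior compartment of each disc, which has had the same warming and staining but lacks the driver. The two-hour discs will become a test of sensitivity. I will image them at high magnification through the full cell height, confirm the puncta with calnexin, and check that the new threshold retains those cells. If it does, we can use the same pulse, followed by a chase at 18 °C, to track Notch within single cells.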